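On the flight muscles of ageing mutant flies that fly poorly, nerve branches often keep their length or even grow. Their synapses are deteriorating all the while, but the usual stain colours nerve membrane regardless. You see the decline by asking what fraction of the terminals still carry synaptic proteins. The general point is that a structure can be present without being equipped for its job.

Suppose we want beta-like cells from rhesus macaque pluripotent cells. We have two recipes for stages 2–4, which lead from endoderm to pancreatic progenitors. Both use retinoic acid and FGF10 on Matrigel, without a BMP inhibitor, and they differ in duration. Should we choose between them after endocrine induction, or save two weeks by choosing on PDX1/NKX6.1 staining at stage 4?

The quicker route judges cells with a demanding step still ahead, and such judgments run high because early signs can survive a later failure. PDX1/NKX6.1 is our membrane stain, and making endocrine cells is our flight. We could pick a recipe that yields almost nothing.

In human cultures without BMP inhibition, the double-positive cells themselves can express intestinal genes, including CDX2, and differentiate very poorly. In macaque that is only a suspicion, so take the longer route and test it.

Stain all three proteins at stage 4, and calculate the share of double-positive cells carrying CDX2. If it is high, try 50 ng/mL Noggin throughout stages 2–4. Here the fly analogy weakens, because our extra marker is only a warning. In human cells, LDN193189 in stage 2 alone also lowers CDX2, yet lacks Noggin's benefit to yield. Give every condition the same endocrine induction, and choose on C-peptide+/NKX6.1+ output.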